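Can two molecules give four bands? When PCR copies long and short versions of a transcript together, their strands can pair into looped hybrids. These run slowly on a gel and pass for additional versions that the cell never made.

Sequencing libraries meant to capture RNA ends can also contain impostors, which carry a primer's sequence. Possibly the copying enzyme runs to the primer's end and jumps to another template. The mechanisms differ, but both procedures manufacture apparent diversity.

**Exercise**

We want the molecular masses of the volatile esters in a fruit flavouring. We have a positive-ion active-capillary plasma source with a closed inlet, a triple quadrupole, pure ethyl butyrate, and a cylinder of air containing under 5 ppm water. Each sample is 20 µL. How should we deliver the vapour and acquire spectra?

**Solution**

Counting peaks assumes that a reactive step yields one form per compound, although it may yield several. The plasma corresponds to the enzyme reactions, and ion fragments to the extra bands and reads. We could list too many ingredients, with masses that are too low. Unlike hybrids, fragments cannot be melted back into their parents, so prevent them.

With very dry air, this source can ionise mainly by proton transfer from m/z 29, probably N₂H⁺, rather than by NO⁺ addition. The transfer shatters small ketones, whose scans resemble collision-induced spectra of the protonated molecule even with collision energy off. Esters may behave similarly, but need testing.

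Route three quarters of the carrier through pure water and equilibrate for at least eight minutes. Scan a blank from m/z 10, looking for water clusters at 37 and 55. Run ethyl butyrate both dry and humid. If humid gas gives mainly its protonated molecule at 117, perhaps with a hydrate, analyse the flavouring that way.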